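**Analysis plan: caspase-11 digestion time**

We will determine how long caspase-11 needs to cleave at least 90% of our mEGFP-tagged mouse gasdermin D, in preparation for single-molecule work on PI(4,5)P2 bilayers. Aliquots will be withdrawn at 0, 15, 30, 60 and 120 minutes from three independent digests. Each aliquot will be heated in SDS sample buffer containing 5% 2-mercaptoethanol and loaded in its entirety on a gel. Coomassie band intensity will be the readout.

**Buffer choice.** Reductants are a concern when cleaved protein is headed for a membrane. At 1 mM, 2-mercaptoethanol lowers the number of spots that 2 nM cleaved mouse gasdermin D leaves on washed PI(4,5)P2 bilayers, although laboratories disagree and an imaging study should verify this with its own material. Here, the sample buffer touches only aliquots that are denatured and used up on the gel. Their ability to bind lipid has no bearing on the readout, so ordinary reducing conditions are appropriate.

**Quantification.** We will load equal amounts of protein within the stain's linear range, subtract local background and measure the full-length band in each lane. The fraction cleaved at time t will be 1 − F(t)/F(0), where F is that band's intensity. We will confirm that fragments of the expected sizes appear as it fades, and plot each digest separately.

**Decision rule.** All gel samples will receive the standard 5% 2-mercaptoethanol. We will adopt the earliest time at which all three digests reach 0.90, extending the series if none qualifies.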